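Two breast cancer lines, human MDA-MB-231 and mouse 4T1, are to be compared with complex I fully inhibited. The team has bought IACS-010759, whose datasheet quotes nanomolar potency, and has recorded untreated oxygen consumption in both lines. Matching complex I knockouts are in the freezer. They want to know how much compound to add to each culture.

The usual approach gives both lines a multiple of the published potency, wrongly assuming that potency belongs to the compound alone. Inhibition also depends on drug entry and the binding site, so the required dose can differ severalfold or more between lines.

Consider what the instrument measures. Oxygen consumption is respiratory chain activity plus a background, B, which remains after rotenone and antimycin A. Basal activity largely follows ATP demand and does not reveal capacity. Adding oligomycin and then separately titrated FCCP produces an uncoupled rate, F, so capacity is F − B. The surviving fraction is therefore:

R = (F − B) in treated cells / (F − B) in vehicle cells.

Full blockade implies R near zero. Titrate each line from nanomolar concentrations to beyond 5 µM, and take the lowest dose reaching that floor.

Growth inhibition, in turn, combines effects on complex I with effects elsewhere. Removing complex I leaves only the latter. Grow parental and knockout cells with drug or vehicle for 72 hours, supplying pyruvate and uridine. Unchanged knockout fold growth supports specificity, however far the dose exceeds the datasheet value.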